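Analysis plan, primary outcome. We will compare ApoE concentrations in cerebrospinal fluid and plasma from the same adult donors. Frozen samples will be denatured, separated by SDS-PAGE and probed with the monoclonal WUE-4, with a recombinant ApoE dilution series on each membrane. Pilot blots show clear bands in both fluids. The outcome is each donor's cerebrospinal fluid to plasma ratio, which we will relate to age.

WUE-4 under-detects sialylated ApoE even after denaturation, and these fluids differ in sialylation, so recombinant standards cannot ensure a valid ratio. We will therefore halve each specimen before denaturing it, incubate the halves with neuraminidase or buffer for one hour at 37°C, and blot them together. Ratios will use summed, dilution-adjusted signals from the digested halves, provided that extra enzyme adds no signal. Because evidence for this bias comes from liver cultures, we will report digested signal divided by mock signal for each fluid to establish its size here.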